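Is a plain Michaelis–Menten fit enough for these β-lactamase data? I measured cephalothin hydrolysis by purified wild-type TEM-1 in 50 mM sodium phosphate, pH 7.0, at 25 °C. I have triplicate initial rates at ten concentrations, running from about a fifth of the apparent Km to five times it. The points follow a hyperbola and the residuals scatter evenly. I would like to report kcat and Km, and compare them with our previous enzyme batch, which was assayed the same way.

Yes, go ahead with the ordinary fit. Use nonlinear regression on v = Vmax[S]/(Km + [S]), then divide Vmax by the active enzyme concentration to obtain kcat. Give confidence intervals for both parameters. Your substrate range brackets Km well enough to estimate them.

The time to hesitate over this recipe is when the enzyme is KPC-2. Phosphate inhibits that β-lactamase competitively, with a Ki of roughly 7 mM, so a 50 mM solution pushes its Km up severalfold without spoiling the hyperbola. For KPC-2, you would move to dilute HEPES with NaCl and vary the buffer concentration at fixed ionic strength to look for interference.

Your enzyme, however, is wild-type TEM-1, which phosphate barely affects. You have no reason to switch buffers, repeat the curves or apply a correction, and borrowing the KPC-2 inhibition constant would introduce a large error.

State the buffer composition, pH and temperature in your methods as usual. Since the earlier batch was assayed under identical conditions, you can compare the two sets of constants directly.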